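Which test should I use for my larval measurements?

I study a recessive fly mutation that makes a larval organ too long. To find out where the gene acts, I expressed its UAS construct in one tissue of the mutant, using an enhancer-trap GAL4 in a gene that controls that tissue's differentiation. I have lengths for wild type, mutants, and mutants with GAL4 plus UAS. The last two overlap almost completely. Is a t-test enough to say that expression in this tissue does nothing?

Most people would test the rescue group against plain or UAS-only mutants, but that assumes the driver has no effect of its own. Yours sits in a gene the tissue needs. Losing one copy could worsen the mutant even if the driver stock looks healthy.

Call the mean lengths W for wild type, M for plain mutants, R for the rescue group, and D for mutants with the driver alone. Then R − M = (D − M) − (D − R), which is the driver's effect minus the rescue. Your overlap could mean that both are zero or that both are large. No test on your present groups can tell which, so do the following.

1. Look up the exact insertion site and whether it is homozygous lethal. Regard it as a second mutation.
2. Raise W, D and R together. D and R should be homozygous mutants with one copy of the same driver chromosome and the same imaging reporter, with one UAS copy added in R. Exclude Tubby larvae, whose short bodies can alter organ length.
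3. Estimate rescue as D − R, with a Welch confidence interval. This is the comparison that answers your question. The fraction rescued is (D − R)/(D − W). A partial value includes any correction of the driver's damage, so it does not prove that the original defect was repaired.
4. If you have capacity, add fresh M to estimate D − M, UAS-only mutants to check for leak, and wild types with the driver to see whether it acts alone. Not every driver matters, and if D and M agree within a narrow interval, your original baseline was fine. If they differ, you need an independent allele before blaming the host gene.
5. Repeat the rescue with an unrelated driver, checking which other tissues express it.

For now, all you can write is that normal length was not restored.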